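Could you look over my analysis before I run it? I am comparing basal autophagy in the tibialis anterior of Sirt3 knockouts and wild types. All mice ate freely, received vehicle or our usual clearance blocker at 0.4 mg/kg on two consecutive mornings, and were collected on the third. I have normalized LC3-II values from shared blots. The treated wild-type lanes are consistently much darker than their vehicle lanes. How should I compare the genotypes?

LC3-II builds up when autophagosomes keep forming while a blocker, presumably colchicine here, restricts their removal. Your dose usually achieves this in fed muscle, but some laboratories see no rise, which can hide genotype differences. That would call for arms fasted during treatment, never a potentially lethal 0.6 mg/kg. Your fed wild types already accumulate LC3-II, and your question concerns basal flux, so keep your design. Confirm the rise in your normalized values, subtract the vehicle mean from the treated mean within each genotype, and test the genotype-by-treatment interaction.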